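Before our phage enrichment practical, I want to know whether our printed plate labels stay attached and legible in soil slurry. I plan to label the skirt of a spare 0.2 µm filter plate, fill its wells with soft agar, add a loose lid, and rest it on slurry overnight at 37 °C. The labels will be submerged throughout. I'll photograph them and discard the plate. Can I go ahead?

Your arrangement has unsealed wells over a porous floor, and those can lose liquid despite sitting on a reservoir, probably through evaporation or drainage. That matters whenever the result comes from inside the wells. In a real enrichment it lowers broth titres and can eliminate recovery from soft agar, so the wells are sealed with adhesive PCR film.

Your result, though, comes from labels on the outside, which stay in the slurry all night. The agar may well shrink, but the ink and glue will get the same soaking at the same temperature, and you aren't assaying the contents. Go ahead with the loose lid, and judge the labels from your photographs.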